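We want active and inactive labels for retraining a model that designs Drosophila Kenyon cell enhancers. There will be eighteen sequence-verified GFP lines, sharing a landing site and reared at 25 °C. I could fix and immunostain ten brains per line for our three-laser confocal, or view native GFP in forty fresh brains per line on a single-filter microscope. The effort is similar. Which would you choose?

I'd choose the fixed brains, because of what your inactive label has to mean. It attributes a missing signal to a sequence, when that signal also requires the right cells to exist. If those cells disappear or take on another identity, a capable sequence can give nothing, however many animals you inspect.

With fresh brains and one filter, you could label such a line inactive and teach the model to avoid features that work. You would also miss a possible harmful phenotype. There is too little evidence to say how common this is, or whether the enhancers cause it, but even a few wrong labels matter among eighteen. Matching the insertion site and checking the sequence offer no assurance about the cells, and nor does success in other lines.

Immunostaining wins provided that you use a second channel for a marker independent of the transgene. Combine rabbit anti-GFP with mouse anti-Dachshund and well-separated secondaries, keeping ages matched and including a positive line. Identify the Kenyon cell clusters by position, as Dachshund is not exclusive to them, and scan from top to bottom. Assign an inactive label only when the marker pattern is normal and GFP is undetectable. Where the clusters lack both, despite good Dachshund staining elsewhere, withhold the line from training and report it as inconclusive, keeping it among the eighteen in any success rate.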